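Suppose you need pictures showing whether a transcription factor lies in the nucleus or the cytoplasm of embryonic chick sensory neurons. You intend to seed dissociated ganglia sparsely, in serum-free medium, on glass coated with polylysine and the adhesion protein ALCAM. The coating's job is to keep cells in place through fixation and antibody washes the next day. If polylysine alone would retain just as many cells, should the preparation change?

Keep the ordinary coating. Retained cells equal those the background holds plus any extra that ALCAM holds, and staining needs only a sufficient total.

Separating the terms matters when you are testing ALCAM's activity. In sparse chick sensory cultures, bare glass gives axons as long as ALCAM-coated glass does, although ALCAM supports growth on a nonstick background. Labs disagree about this, so an activity test needs its own blanks and dose series.

Your pictures make no claim about ALCAM, and either source of grip is useful. Coat, fix and stain as planned.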